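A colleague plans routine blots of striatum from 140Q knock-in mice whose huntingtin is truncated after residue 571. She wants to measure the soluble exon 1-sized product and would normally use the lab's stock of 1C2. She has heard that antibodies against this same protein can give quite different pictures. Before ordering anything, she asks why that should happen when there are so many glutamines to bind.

What she has heard is right. On blots of truncated 140Q knock-in brain, 1C2 fails to show the small fragment, long repeat notwithstanding. mEM48 shows it, along with aggregates held in the stacking gel.

The cause is unsettled. The fragment may fold in a way that conceals the epitope for 1C2, or mEM48 may just be the more sensitive antibody. Nor is the failure universal, since 1C2 performs comparably in tissue sections and blot results are not the same in every lab. She can choose a protocol without settling the mechanism, and I would revise hers as follows.

1. She should confirm that her allele keeps the mEM48 epitope, just past the proline-rich region of human exon 1.
2. She should take striatum at two to four months. The soluble band persists at nine months, but it fades as aggregates build up and may be gone at a year.
3. She should sonicate the tissue in RIPA buffer and run the whole lysate on a 4-12% Tris-glycine gel. Two identical sets of lanes should each hold knock-in, wild-type and diluted, repeat-matched R6/2 lysate.
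4. She should transfer to nitrocellulose with the stacking region attached, because the fragment can be lost on PVDF.
5. She should probe one set with mEM48, beginning at 1:50, and the other with 1C2 to check the difference in her own hands.
6. She should count only a band that runs with the R6/2 exon 1 protein and is lacking in wild type. It should be near 50 kDa on this gel, where mouse IgG heavy chain also runs, though other gels can place it much higher.

The antibody is the change that matters most. She should order mEM48 and base her measurements on it.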